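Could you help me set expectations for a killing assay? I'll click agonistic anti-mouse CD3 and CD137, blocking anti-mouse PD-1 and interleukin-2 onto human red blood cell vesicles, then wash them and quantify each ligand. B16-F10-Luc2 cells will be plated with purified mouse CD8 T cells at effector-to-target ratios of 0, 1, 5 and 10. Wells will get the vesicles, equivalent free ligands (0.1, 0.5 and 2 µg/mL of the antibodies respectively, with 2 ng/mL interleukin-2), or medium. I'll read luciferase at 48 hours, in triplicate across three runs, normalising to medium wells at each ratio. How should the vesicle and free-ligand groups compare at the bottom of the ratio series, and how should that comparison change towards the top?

Let's start at ratio zero, where we have only melanoma cells. The CD3 and CD137 agonists and interleukin-2 have no T cells to stimulate, and PD-1 blockade has no immune brake to release. Could the carrier itself lower the signal? It would need to be appreciably toxic within 48 hours, and washed red cell vesicles are mostly membrane and haemoglobin, with no killing machinery. That is unlikely at ordinary doses, and these wells test it directly.

Now we add T cells. Could human membrane or attached IgG activate them regardless of specificity? We would need a sizeable response from purified CD8 cells with very few antigen-presenting or Fc receptor-bearing cells around. The vesicles carry essentially no HLA and no mouse MHC, so this should be tiny beside deliberate CD3 stimulation.

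That same purity handicaps the free ligands. CD3 and CD137 signal best when clustered, and soluble antibodies have little here to crosslink them. Vesicles present them together on a surface, so we expect stronger activation and more cytokine-mediated and contact-dependent damage to the tumour cells, even without antigen-specific recognition.

At ratio zero, then, both groups should sit near 100% of medium and be indistinguishable. At ratio 1, we may see a small vesicle advantage, which should widen at 5 and 10, with the lowest luminescence in vesicle wells and a more modest fall with free ligands. The gap would level off if vesicle wells approach the assay floor. We should read that loss of signal as killing and growth arrest combined.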